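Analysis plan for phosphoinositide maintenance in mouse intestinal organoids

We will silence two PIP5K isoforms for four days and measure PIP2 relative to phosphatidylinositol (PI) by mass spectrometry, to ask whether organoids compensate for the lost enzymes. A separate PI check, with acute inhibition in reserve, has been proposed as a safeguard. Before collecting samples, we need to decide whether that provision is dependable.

Unchecked, a fall in PI per cell could disguise PIP2 loss as compensation. Double knockdown lowers measured PI in MCF10A cultures, and organoids might share that response. Acute inhibition is practicable in MCF10A cells, but we do not presume it superior.

Across at least three matched experiments, we will compare PI corrected solely against its internal standard. Ratios will stand if the confidence interval excludes a conclusion-changing shift. Failing that, and lacking a precise substitute, we will declare compensation undetermined and run vehicle-controlled, 30-minute dose series with two inhibitors, reassessing PI.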